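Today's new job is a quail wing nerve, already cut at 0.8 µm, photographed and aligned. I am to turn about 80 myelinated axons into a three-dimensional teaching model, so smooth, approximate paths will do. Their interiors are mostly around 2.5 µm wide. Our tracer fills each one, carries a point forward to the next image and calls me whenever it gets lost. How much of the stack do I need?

I need all of it. Below about 4 µm, slight wandering or misalignment can push the carried point outside an axon, and skipping raises failures per step faster than it removes steps. Alternate sections would probably cost me a third more corrections, and every third section nearly half more. A tilt estimate would falsely reassure me because it assumes straight tubes. Those amounts are thinly supported, so before dropping anything I would compare total stops for the same axons over one short stretch at all three spacings.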